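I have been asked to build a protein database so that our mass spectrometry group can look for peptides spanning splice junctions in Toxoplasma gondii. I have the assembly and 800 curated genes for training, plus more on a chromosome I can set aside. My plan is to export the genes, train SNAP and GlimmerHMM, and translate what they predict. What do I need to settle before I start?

A junction peptide will only be in my database if the splice sites are predicted correctly, so I need exact exons. That makes the amount of DNA exported on either side of each training gene a real decision.

One export with 1,000-base flanks would be convenient, but it costs SNAP up to about ten points of exon sensitivity and specificity compared with 250-base flanks. I could throw away as much as four times the training genes would buy, and whole-gene accuracy would barely register it.

Could I give both programs 250 bases? GlimmerHMM's exons would hardly suffer, but at 1,000 training genes it loses around five points of per-nucleotide accuracy that way. My set is close enough to that size to justify a second export.

Even with short flanks, SNAP will get over half its exons wrong, so I will label its junctions as candidates and score exact boundaries within the reserved chromosome's curated genes. Today I will export the same 800 genes twice, with 250 bases per side for SNAP and 1,000 for GlimmerHMM.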